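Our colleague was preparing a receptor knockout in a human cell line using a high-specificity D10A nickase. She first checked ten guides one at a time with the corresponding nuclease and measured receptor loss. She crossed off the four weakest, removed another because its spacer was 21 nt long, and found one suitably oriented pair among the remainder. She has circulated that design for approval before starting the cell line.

Restore all five discarded guides to consideration. Weak nuclease activity and unusual spacer length do not establish that a guide will fail in a nickase pair, especially beside a strong partner. Her filters may have removed the best combination, though only testing can tell.

She should transfect all opposite-strand, PAM-out pairs within roughly 100 bp with the intended nickase, in independent triplicates, and compare (knockout fraction − background) / transfected fraction. A guide should come off her sheet only once every pairing that includes it has been clearly outperformed.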